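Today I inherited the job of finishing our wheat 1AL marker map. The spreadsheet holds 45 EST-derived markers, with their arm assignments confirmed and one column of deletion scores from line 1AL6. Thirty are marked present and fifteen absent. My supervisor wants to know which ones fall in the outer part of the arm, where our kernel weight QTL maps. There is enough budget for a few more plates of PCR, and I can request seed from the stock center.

My first thought is to keep the fifteen, but what do the thirty bands establish? They only tell me that the templates are somewhere in the plant. The 0.56 breakpoint came from microscopy, and 1AL6 is known to keep some markers from beyond 0.61. I could be throwing away our closest marker.

Repeating that column would just reproduce the bands, so I will spend the plates on 1AL3 (0.61) and 1AL1 (0.17). I will add several known distal markers from different positions and check that losses accumulate as the arm gets shorter. If several markers repeatedly vanish in 1AL3 and reappear in 1AL6, I will discard 0.56 as a boundary. The evidence on this line is slim, so I want to see that comparison in our stock.

My supervisor's list will be the markers missing from both 1AL3 and 1AL1. Those found only in 1AL3 go in 0.17–0.61, and those found in both go inside 0.17. I will then look for broad agreement with rice gene order. Meanwhile, the thirty stay "1AL, bin unresolved".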